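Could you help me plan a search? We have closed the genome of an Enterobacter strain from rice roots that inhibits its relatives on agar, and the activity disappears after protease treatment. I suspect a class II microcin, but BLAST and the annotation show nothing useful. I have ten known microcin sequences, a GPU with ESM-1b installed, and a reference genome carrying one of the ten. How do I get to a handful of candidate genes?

The choice that matters most is how you measure closeness between embeddings. Use Manhattan distance on the raw vectors. Cosine, the customary choice, can leave a true family member off every query's shortlist when tens of thousands of sequences compete, possibly because it throws away vector length.

Start by translating both genomes in all six frames and keeping open reading frames (ORFs) of 30–150 residues. Do not rely on the annotation, which may have skipped your gene. Run the ORFs and the complete query sequences through ESM-1b and average each over its residues.

For each query vector q and ORF vector x, add up the absolute coordinate differences, Σ|qᵢ − xᵢ|, and put the smallest totals first. You could equally use Euclidean distance, √Σ(qᵢ − xᵢ)². Do not scale the vectors to unit length, because Euclidean ranking then becomes cosine ranking.

Try this on your reference genome first. Its microcin should reach the top five when you query with the other nine. Keep the entire genome as background, since a few hundred ORFs can make a poor metric look sound. This advice rests on limited testing and has not held in every lab, so let that control judge it, along with any rescaling or alternative metric you try.

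Next, search the rice isolate and graph the 50 lowest distances per query. Your best leads will be in the top two for several queries, with a gap behind them.

Expect false leads, and examine each for a 15–18-residue double-glycine-type leader, hydrophobic residues at positions −4, −7 and −12 relative to cleavage, and about 12–26% glycine. Nearby genes for a peptidase-containing ABC exporter and a membrane fusion protein strengthen the case, although only experiments can establish activity.

If nothing survives, report "not detected" only if the control passed. Run a separate search for the exporter too, as its presence would hint at a microcin you missed.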